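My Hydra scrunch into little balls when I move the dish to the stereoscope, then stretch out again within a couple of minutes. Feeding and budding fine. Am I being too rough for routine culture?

No, that is normal behavior. Hydra contract in response to vibration, water movement and sudden changes in light, and a trip to the stereoscope supplies all three. They also contract spontaneously in an undisturbed dish. Animals that stretch out within a couple of minutes, feed and bud are doing well, so you don't need to change your routine.

If the wait is a nuisance, put the dish on the stage with the lamp already on low and leave it for a few minutes while you get your things ready. Sliding it slowly and keeping the scope off a bench shared with a centrifuge or vortexer will help them stay extended. Judge their condition and take any photographs after they have relaxed, because a healthy contracted polyp can look surprisingly stumpy.

For transfers, use a pipette with an opening comfortably wider than the animal, and loosen attached polyps with a gentle stream of medium aimed at the foot. They will ball up then as well, which does no harm. The one time to be especially gentle is just after feeding, when jostling can make them drop or regurgitate their food.

You would only need to look further if they stayed contracted long after being left alone, developed persistently short or clubbed tentacles, or stopped catching prey. Those signs usually point to water quality, and the first remedy is fresh medium in a clean dish.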